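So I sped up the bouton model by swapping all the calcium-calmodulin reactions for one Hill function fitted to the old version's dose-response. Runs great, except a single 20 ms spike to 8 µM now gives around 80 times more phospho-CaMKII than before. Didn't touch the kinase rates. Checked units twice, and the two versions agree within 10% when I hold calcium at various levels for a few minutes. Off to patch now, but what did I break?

You removed the time calmodulin takes to load with calcium. The Hill function assumes instant equilibrium, so it matches long holds but delivers steady-state activation from the start of a 20 ms spike. The C-lobe needs tens of milliseconds or more at these concentrations and the N-lobe releases calcium quickly, so both are rarely full together. Autophosphorylation requires two activated neighbours, so a ninefold overestimate of occupancy could give roughly your 80-fold error. If the spike is generated by an influx, you also lost calmodulin's buffering.

To confirm, overlay free calcium and active calmodulin from both versions for one spike. Matching calcium with earlier, higher activation points to kinetics, while higher calcium implicates buffering too.

For speed, use four kinetic states (empty, N-loaded, C-loaded and full), loading each lobe's two ions together. Let all four bind kinase, or you can undershoot, because calmodulin often binds first and finishes loading afterward. Restore the bound calcium to the balance if calcium isn't prescribed.

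Cheaper but riskier options are equilibrating only the fast N-lobe, or one variable relaxing towards your Hill curve, dA/dt = (Hill(Ca) - A)/tau(Ca). Fit tau to upward and downward steps in the old model, since loading and unloading differ.

Validate on single spikes and trains, since even four states can run somewhat high. If it still misses, restore the original reactions.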